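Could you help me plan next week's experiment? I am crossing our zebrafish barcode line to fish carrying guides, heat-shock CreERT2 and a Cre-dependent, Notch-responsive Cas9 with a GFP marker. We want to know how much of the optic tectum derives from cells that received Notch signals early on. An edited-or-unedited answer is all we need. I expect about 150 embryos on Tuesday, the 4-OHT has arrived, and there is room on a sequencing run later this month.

A barcode can report Notch only after Cre has unlocked Cas9 in that lineage, and one heat pulse seems to unlock few cells. Three well-separated shocks therefore stay near the single-shock level of roughly 20% editing. Many close pulses can bring that to roughly 80% without evident extra deaths.

**Tuesday:** When embryos are eight hours old, heat them for 35 minutes at 37°C. Leave them overnight in 10 µM 4-OHT at 28.5°C.

**Wednesday:** This day matters most. At 24 hours, distribute carriers one per PCR tube in 100 µl of 10 µM 4-OHT. Alternate 25 minutes at 37°C with 45 minutes at 28.5°C for 16 cycles in a thermocycler, keeping its lid heater off. Change the drug after cycle four.

**Thursday:** Around 48 hours, return them to dishes of 10 µM 4-OHT for four hours. Wash, and raise the GFP-positive fish.

The schedule is only lightly validated, so sequence once-shocked siblings and siblings cycled without drug, and monitor survival until day six. Expect more deletions spanning several targets. Save short amplicons and state the unmappable share.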